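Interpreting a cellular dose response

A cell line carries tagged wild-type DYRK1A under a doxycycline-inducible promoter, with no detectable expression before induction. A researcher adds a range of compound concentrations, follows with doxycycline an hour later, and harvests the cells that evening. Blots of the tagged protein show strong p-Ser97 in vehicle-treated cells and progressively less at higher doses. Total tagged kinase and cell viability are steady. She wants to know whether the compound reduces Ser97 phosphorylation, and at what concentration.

DYRK1A phosphorylates Ser97 during folding, which creates a difficulty whenever the protein is made before it meets the compound. Purified mature kinase has already passed that stage and will not repeat it after dephosphorylation. Work with purified protein therefore uses Y319E or Y319D expressed in bacteria near 6 °C.

In this experiment, the compound went in before doxycycline. The tagged molecules all folded in its presence, so wild type is the appropriate material and the decline can be read as it stands.

Divide each p-Ser97 signal by total tagged kinase after subtracting background. Express that ratio as a fraction of the vehicle ratio, plot it against log concentration, and fit a four-parameter logistic curve. Repeat with independent cultures to estimate uncertainty. The midpoint is the cellular IC50, which also reflects compound uptake and intracellular ATP.

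Steady total protein shows that loss of kinase does not explain the weaker band. Whether the compound also inhibits mature DYRK1A is a separate question, which a peptide assay can answer.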